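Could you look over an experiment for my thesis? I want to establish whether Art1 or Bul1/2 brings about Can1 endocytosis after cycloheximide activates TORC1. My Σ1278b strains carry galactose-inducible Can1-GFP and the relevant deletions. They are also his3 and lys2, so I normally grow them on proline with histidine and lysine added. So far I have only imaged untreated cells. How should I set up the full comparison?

Change the nitrogen source first. In proline-grown cells, cycloheximide sends Can1 inside even when Art1, Bul1 and Bul2 are all missing, so your deletions would seem irrelevant. On ammonium the response needs Bul1/2, and the drug still pushes TORC1 above its starting activity.

1. Restore HIS3 and LYS2 genetically so that you can drop the supplements. Arginine transport exposes Can1 to Art1, and histidine and lysine are weaker substrates that may do the same.

2. Prepare minimal medium buffered to pH 6.1, with 10 mM ammonium sulfate supplying all the nitrogen. Grow wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells in it.

3. Induce with galactose, and add 3% glucose one hour before treatment to let Can1-GFP finish reaching the surface.

4. Give each strain 50 µg/mL cycloheximide for three hours. Keep an untreated portion, and give another 5 mM arginine as a positive control for Art1.

5. Fit two concentric ellipses to each cell, one including and one excluding the plasma membrane. Divide mean membrane intensity by mean internal intensity. A decrease from the untreated value indicates endocytosis.

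6. Immunoblot samples taken at 30 minutes. Look for faint ubiquitin conjugates above Can1-GFP, which should disappear without the responsible adaptors. Verify TORC1 stimulation by an Npr1 mobility shift that rapamycin prevents.

Expect losing Art1 to change little and losing Bul1/2 to all but eliminate the response. Do not credit vacuolar delivery entirely to TORC1, since cycloheximide may also hinder recycling.

Should your thesis require proline-grown cells, trigger them with ammonium and work in a ypt6Δ background, because otherwise most Can1 returns to the surface. The cycloheximide effect on proline has little data behind it and no known mechanism. You can test it by piloting your deletions on both nitrogen sources and reporting each separately.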